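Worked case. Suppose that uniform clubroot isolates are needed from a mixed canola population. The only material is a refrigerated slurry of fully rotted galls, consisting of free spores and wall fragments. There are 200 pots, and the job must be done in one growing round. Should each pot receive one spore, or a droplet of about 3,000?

The droplet recalls a useful shortcut, in which thousands of spores from one intact, washed root cell establish readily and usually give a nearly pure isolate. That probably works because an enclosed group is dominated by one lineage. It therefore requires a wall that has kept the group apart from its neighbours.

In this slurry the walls have gone. A droplet draws on many former cells, and there is no reason to expect uniformity from it.

Use conventional single-spore inoculation. Confirm under the microscope that each transfer carries exactly one spore, and inoculate susceptible seedlings in all 200 pots, since fewer than 15% typically become infected.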